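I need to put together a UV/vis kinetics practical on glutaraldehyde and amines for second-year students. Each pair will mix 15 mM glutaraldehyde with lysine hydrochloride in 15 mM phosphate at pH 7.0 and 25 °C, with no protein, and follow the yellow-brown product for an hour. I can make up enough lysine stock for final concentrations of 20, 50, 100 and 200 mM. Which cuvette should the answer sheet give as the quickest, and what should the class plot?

My instinct is to write 200 mM, but that would be wrong. In this mixture, color develops fastest near 50 mM, and 200 mM trails even 20 mM. Every addition of lysine hydrochloride also adds salt, which slows the coloring.

I'll adjust the stock to pH 7.0 and add a fifth cuvette containing 50 mM lysine hydrochloride plus 150 mM NaCl, matching the chloride of the top dose. Students will record baseline-corrected absorbance at 437 nm through the hour. They'll divide it by the 24-hour absorbance that the 100 and 200 mM samples share, which we assume represents full conversion. That keeps speed apart from final color, where the high doses look alike.

Someone will ask why salt does this. I can't give them a molecular mechanism, and the NaCl cuvette won't distinguish chloride itself from ionic strength. Neither answer is needed to rank the doses, though. The sheet will name 50 mM as quickest and tell students to expect the reaction to be only about three-quarters complete by color at 30 minutes.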